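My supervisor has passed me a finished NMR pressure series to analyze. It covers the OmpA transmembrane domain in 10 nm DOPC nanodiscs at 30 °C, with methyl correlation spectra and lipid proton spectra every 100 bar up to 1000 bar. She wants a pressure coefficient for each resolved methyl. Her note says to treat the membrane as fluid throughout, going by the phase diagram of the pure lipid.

Could the barrel make that phase assignment wrong? It matters when a lipid's gel transition lies in or near the experimental range. In DMPC discs, for example, a small embedded protein can move the boundary by about 600 bar, equivalent to around 10 °C, so a sample charted as gel may still be fluid.

These discs are made of DOPC, which melts near −17 °C. Applying 1000 bar raises that by no more than about 20 °C, leaving it far below our 30 °C. A protein effect of 10 °C in either direction would change nothing. There is no nearby boundary to misplace, and her reading holds.

I will process the series normally. I will reference the spectra consistently, follow each methyl peak, and fit its shift to δ(P) = δ₀ + aP, adding a quadratic term where the residuals require one. Then I will tabulate the coefficients with their uncertainties and report them as the protein's response to compression in a fluid bilayer.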